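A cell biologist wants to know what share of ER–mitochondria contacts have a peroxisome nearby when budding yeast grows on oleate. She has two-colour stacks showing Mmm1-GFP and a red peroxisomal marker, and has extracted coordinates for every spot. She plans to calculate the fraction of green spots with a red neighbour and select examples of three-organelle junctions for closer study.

First establish that each green spot adjoins a mitochondrion. The need follows from how the signal arises: Mmm1 is embedded in the ER, so a spot shows only that tagged protein has gathered there. C-terminal fusions produce clusters lacking mitochondria and other ERMES subunits in about a quarter of cells. That estimate has narrow support and needs checking on oleate.

Let C be the number of mitochondria-associated spots and S the number of strays. If fractions p and q of these have peroxisome neighbours, the measured fraction is

f = (pC + qS) / (C + S).

The error is therefore f − p = (q − p)S / (C + S).

One stray in every fourth cell, against five or six true foci per cell, adds only about 5% to the count. Healthy cells can thus give believable averages while all qS apparent junctions are false.

To obtain p, image tagged Mdm12 or Mdm34, peroxisomes and a matrix marker in three colours. Keep foci bordering mitochondria in individual slices, then divide the number with peroxisome neighbours by the number kept.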